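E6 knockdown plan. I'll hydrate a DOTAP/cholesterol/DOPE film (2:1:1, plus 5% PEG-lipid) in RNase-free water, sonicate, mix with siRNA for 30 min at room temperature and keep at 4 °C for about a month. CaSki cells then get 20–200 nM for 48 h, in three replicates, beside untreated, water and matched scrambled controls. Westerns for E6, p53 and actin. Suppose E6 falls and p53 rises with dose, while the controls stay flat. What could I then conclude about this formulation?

Between mixing and the blot, your siRNA has to survive storage, enter cells, escape endosomes and load into RISC. A month at 4 °C could allow some aggregation or siRNA loss, although duplex RNA bound to cationic, PEGylated liposomes in RNase-free water is reasonably well protected. More importantly, such losses would weaken knockdown. They would not produce a dose-dependent effect absent from matched scrambled complexes, so they could make you underestimate potency without undermining a positive result.

Cationic lipid stress could also raise p53 and depress other proteins as the dose increases. However, your scrambled complexes carry the same lipid load, so their flat response, with steady actin, argues against that. Falling E6 alongside rising p53 is also what you would expect when E6-directed degradation of p53 is relieved.

You could conclude that the formulation, after about a month of refrigeration, delivers functional siRNA to CaSki cells, giving dose-dependent E6 knockdown and restoring p53 protein at 48 hours over the nominal doses tested. Claiming that storage costs no potency would need a freshly prepared comparison, but your conclusion that the stored preparation works would stand.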